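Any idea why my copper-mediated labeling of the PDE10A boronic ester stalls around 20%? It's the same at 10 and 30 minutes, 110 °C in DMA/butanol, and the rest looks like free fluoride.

My best bet is too much base from the fluoride elution. A plateau by 10 minutes suggests that the copper or boronate is spent early, and carbonate or bicarbonate can destroy both, so longer heating won't help. Try eluting with 5 to 10 µmol of tetraethylammonium triflate in methanol, from a cartridge conditioned without carbonate, and evaporating it.

If you add everything together, also try stirring the dried fluoride with just the copper in butanol/DMA for 5 minutes at room temperature, then adding the boronate and heating. With [18F]TBAF and little precursor, this can raise conversion substantially, possibly because a copper fluoride complex forms first. It may not help every substrate or fluoride salt, and is unlikely to overcome ortho hindrance.

Next I'd suspect protodeboronation from moisture or poor precursor, then copper binding by the nitrogen heterocycles common in PDE10A ligands. For the former, use fresh ester and dry solvents, dissolve just before use and try 100 °C. For the latter, double the copper pyridine complex, from a typical 10 to 15 µmol per 10 µmol of precursor. Flush the vial with air too, since an inert headspace can limit conversion.

To separate these, run your usual reaction beside one with a tenth of the eluate, one with the pre-stir and one with double copper. Improvement with less eluate implicates base, while improvement with extra copper suggests binding or deactivation. Check the crude UV trace as well: if the boronate is gone, address precursor loss, and if plenty survives, add fresh copper at 10 minutes to see whether labeling restarts.

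If nothing moves it, try the corresponding stannane. For mouse studies, though, stopping at 10 minutes and purifying your 20% may be enough.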